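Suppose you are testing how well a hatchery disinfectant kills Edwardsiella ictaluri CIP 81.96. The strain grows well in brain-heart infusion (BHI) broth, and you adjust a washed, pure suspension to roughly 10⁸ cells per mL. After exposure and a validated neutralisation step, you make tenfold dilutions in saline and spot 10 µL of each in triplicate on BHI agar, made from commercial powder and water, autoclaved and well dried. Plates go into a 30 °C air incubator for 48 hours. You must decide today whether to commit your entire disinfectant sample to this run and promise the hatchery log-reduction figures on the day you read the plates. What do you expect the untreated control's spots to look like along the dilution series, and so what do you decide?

At 10⁸ cells per mL, an undiluted spot carries about a million cells. If each grows independently, you should see confluent patches, then roughly a hundred colonies at the fourth dilution, ten at the fifth and one at the sixth. But a plate measures the ability to found a colony alone on that surface, which good growth in broth does not establish.

The temperature suits this species, and although it is slow, 48 hours should ordinarily give small colonies. Brief handling in saline should be tolerated. Neutralisation is validated, and disinfectant carryover cannot affect the untreated control anyway.

The surface is less certain. Autoclaving a rich medium containing glucose and phosphate can generate peroxide, and these plates are dried and incubated in air without blood or another added scavenger. A million cells together can detoxify their surroundings, whereas a washed, isolated cell may fail before it divides. The species is normally catalase positive and can be grown on BHI agar, which is reassuring, but neither fact guarantees efficient recovery of single cells of this strain.

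That failure would appear as heavy growth in the first spots, followed abruptly by blank ones where countable colonies belong. It would also distort your result, because a modest kill could push survivors below the density needed for growth and look like several extra logs. The control would reveal the problem only after the disinfectant was gone.

My working forecast is therefore dense early spots followed by a steeper than tenfold collapse, although I put that at only about even odds. I would keep the sample and make no promise today. Run one untreated dilution series on your agar, with and without catalase, and release the disinfectant once you have a medium giving proportional counts near the expected number. I am much surer of that decision than of the forecast, since it costs two days and protects your whole sample.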